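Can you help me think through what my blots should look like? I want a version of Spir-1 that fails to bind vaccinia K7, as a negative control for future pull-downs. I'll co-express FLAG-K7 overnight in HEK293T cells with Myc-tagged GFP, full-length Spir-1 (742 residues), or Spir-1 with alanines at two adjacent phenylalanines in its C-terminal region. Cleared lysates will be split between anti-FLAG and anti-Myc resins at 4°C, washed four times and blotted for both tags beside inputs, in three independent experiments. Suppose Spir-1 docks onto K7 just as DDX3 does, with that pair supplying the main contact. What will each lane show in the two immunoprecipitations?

Each resin captures its own tagged protein, and the other tag appears only if the partners stay bound through washing. DDX3 binds K7 through a short, flexible segment that inserts two adjacent phenylalanines into a hydrophobic pocket. If Spir-1 does the same, alanines remove its main contact. Might they also misfold Spir-1? That would require the pair to support its core, whereas residues that dock this way must be accessible. General damage is therefore unlikely, and your inputs will show whether the mutant remains soluble and well expressed, as a nonbinding control needs to be.

The inputs should show K7 in every lane, Myc-GFP near 28 kDa, and both Spir-1 forms at similar strength, at roughly 85–100 kDa.

In the anti-FLAG eluates, all three lanes will contain K7. Wild-type Spir-1 will give a clear Myc band, while GFP and the mutant will be absent or faint.

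In the anti-Myc eluates, all three Myc proteins will be recovered, but K7 will accompany only wild-type Spir-1, with the mutant lane at or near GFP background.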